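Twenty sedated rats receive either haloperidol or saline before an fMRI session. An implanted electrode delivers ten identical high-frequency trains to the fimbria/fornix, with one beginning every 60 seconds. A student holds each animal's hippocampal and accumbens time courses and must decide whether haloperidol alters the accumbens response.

**What should she inspect before averaging?** She should classify each first hippocampal response as brief or prolonged, blind to drug. About half typically persist, probably reflecting afterdischarges that accumbens traces may not reveal.

**Why not simply discard that response?** It marks a state that affects much later trains, so unequal mixtures can imitate drug effects.

**What should she compare?** She should compare haloperidol with saline within each class, using each rat's mean over trains five to ten. Because haloperidol might influence class, she should also report counts and pooled results.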